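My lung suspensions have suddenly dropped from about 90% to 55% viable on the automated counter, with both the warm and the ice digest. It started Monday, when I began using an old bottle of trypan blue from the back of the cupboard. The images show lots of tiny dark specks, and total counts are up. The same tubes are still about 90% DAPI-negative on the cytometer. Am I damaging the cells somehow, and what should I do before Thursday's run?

Your cells are almost certainly fine. Old trypan blue forms precipitate, and the counter is scoring those dark specks as dead cells, which raises the total and lowers the apparent viability. The unchanged DAPI result supports that, so leave both digests as they are.

To confirm it, mix the old dye 1:1 with cell-free buffer and run it on the counter. Specks in that blank settle the matter. Then count one suspension with both old and fresh dye, which should bring you back to about 90%. If the blank is clean and the specks persist with fresh dye, they're probably tissue debris or red cells, so add a wash at 300 g for five minutes and check your red cell lysis and the counter's minimum size setting.

For Thursday, use a new bottle. If you can't get one, pass an aliquot through a 0.2 µm filter and repeat the blank. Acridine orange with propidium iodide is even better for lung if your counter reads fluorescence, as it largely ignores debris and red cells. A manual haemocytometer count is also a sound backup.

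Don't use this week's inflated totals to calculate loading, or you'll load too few cells. Anything you've already seeded or loaded from those totals since Monday probably received fewer than you intended.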